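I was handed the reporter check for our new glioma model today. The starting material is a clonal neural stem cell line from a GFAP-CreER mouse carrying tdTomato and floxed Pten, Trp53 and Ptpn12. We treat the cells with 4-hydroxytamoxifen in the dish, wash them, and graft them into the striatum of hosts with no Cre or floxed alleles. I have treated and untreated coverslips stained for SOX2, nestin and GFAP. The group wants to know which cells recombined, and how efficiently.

Do I need more than the neural markers? I would if we were giving tamoxifen to mice that carried this driver throughout the body. There it can recombine in rare skin endothelial cells, and with these three genes lost, that can be enough for angiosarcoma in almost all animals. A neural panel would leave those cells unidentified, so I would stain skin for CD31 and go through the vessels looking for reporter.

Here, though, the driver and floxed alleles exist only in a cloned neural line. The hosts' endothelium has neither, so even drug carried over with the graft could delete nothing there. A skin vessel survey would add no information.

I will use the coverslips as stained. In randomly chosen fields, I will count tdTomato-positive cells as a fraction of all nuclei and record their overlap with SOX2, nestin and GFAP. The untreated coverslips will give me the background recombination. Since reporter activation does not prove that each gene is deleted, I will confirm all three by PCR, and then we can graft.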